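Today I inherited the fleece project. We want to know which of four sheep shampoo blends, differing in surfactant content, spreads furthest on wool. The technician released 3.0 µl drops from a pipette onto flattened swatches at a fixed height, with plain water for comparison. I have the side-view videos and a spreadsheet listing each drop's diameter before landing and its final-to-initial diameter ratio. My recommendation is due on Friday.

I could sort by the ratio, but what is it dividing by? The camera records an outline, including any air inside. Shampoo pushed through a pipette can pick up bubbles, probably most often in the richest blend. A half-air drop would lose about a fifth of its score with no change in footprint. That could put the best blend last, with convincingly small error bars. I need the area wetted by a fixed amount of liquid.

First I will confirm from the run sheets that volume and height never changed, since size and speed both alter what the surfactant does. Then I need the diameter of the liquid alone: Dₗ = (6V/π)^(1/3), or 1.789 mm.

Next I will go through the frames before landing, noting bubbles and marking any drop whose diameter D₀ overshoots Dₗ by more than the water drops scatter. For those, φ = 1 − (Dₗ/D₀)³ estimates the share of air. Large drops without visible bubbles would send me to the balance to weigh a batch.

The footprints are recoverable. Each ratio multiplied by that same drop's D₀ gives its spread diameter D. Multiplying everything by 1.789 mm would just carry the error along. With only side views, I will use A = πD²/4, after checking that the widths were read at a common time after settling. Wool may draw liquid along its fibres, so I should take overhead pictures to see whether circles are reasonable.

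I will rank on A and show what each extra dose of surfactant buys. Anyone wanting a dimensionless figure can have √(4A/π)/Dₗ.

Finally, I will graph D₀, bubble frequency, A and the old ratio against concentration, watching for D₀ climbing as the ratio sinks. I will also redo the ranking without bubbly drops, which can burst into wider films. The bubble evidence is only qualitative, from one surfactant on one kind of leaf. If my diameters match Dₗ, the old ratios stand.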